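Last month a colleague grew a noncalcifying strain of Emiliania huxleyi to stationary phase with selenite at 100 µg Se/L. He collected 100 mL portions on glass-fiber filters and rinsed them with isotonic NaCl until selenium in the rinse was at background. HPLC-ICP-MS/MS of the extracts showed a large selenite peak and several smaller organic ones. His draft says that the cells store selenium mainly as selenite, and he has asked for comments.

The conclusion needs a new harvest, because much of that selenite could be external. Saline dilutes trapped medium but can leave selenite bound to cells, where it never shows up in a rinse. Small amounts matter. Just 10 µL of this medium holds 1 ng of selenium, while the harvested cells may hold only tens to hundreds of nanograms.

The key changes are to put phosphate in every wash and to centrifuge. Phosphate probably competes with selenite for surface sites, and it largely preserves organic selenium. Glass-fiber harvesting can leave several times more selenite even with phosphate.

1. Prepare 0.6 M NaCl, 2.4 mM NaHCO₃ and 25 mM sodium phosphate at pH 7.5, and cool it on ice. Leave out calcium and magnesium, which can precipitate phosphate.
2. Spin the culture at 5,700 × g for 20 minutes at 4 °C.
3. Resuspend the cells in the cold solution in a 5 mL tube. Spin at 3,800 × g for 10 minutes at 4 °C and discard the liquid.
4. Complete three washes in all, then freeze the pellet at once in liquid nitrogen.
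5. To validate the harvest, divide one pooled culture among one, two and three washes, with and without phosphate. Measure selenite and organic peaks per cell in the extracts, checking selenite by standard addition.
6. Look for selenite settling to a plateau with steady organic peaks. If it is still dropping, try a fourth wash. If organic peaks also drop, suspect leakage or lost cells and adjust the salinity or spin force.

The draft should call what remains putative, wash-resistant selenite, since retention time cannot establish identity and washing cannot establish location. These settings are workable but not optimized, and they rest on very few species. Calcified, fragile or freshwater cells would need fresh validation, with the wash matched to their medium's osmolality.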